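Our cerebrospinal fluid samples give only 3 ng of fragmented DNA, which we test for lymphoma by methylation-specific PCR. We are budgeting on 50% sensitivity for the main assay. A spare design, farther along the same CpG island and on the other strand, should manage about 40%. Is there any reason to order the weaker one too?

Yes, because it samples different molecules, and with so few present it can catch patients your main assay misses.

Under independence, it would detect 40% of the missed half, adding 20 percentage points. Multiply that gain by about 0.7, since both assays depend on tumor shedding, and plan on roughly 64% positive by either. Forecast controls likewise, because false positives will grow too.

That multiplier has only slender support, from urine. Run both assays on pilot fluid from cases and controls, and weigh added detections against added false calls.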